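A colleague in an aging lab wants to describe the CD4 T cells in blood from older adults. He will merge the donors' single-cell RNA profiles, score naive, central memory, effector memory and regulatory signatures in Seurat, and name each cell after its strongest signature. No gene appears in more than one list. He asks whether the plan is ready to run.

Merging the donors is fine, but the scoring needs changing. Separate lists can still have unequal baselines. Seurat samples controls from expression bins, and in blood cells the highest bin covers so much range that abundant markers are overcorrected or undercorrected. A favored list can then claim cells from neighboring states.

Adjusted Neighborhood Scoring (ANS) labels T cell states better. It omits markers among the 50 most expressed genes and gives each of the rest 100 controls matched to its average expression. In each cell, he would subtract the control mean from each marker, average within signatures and pick the highest.

If he must keep Seurat's function, he should delete markers among his dataset's 100 most expressed genes, which gives comparable accuracy for T cells. Deleting just the top 50, or the entire top bin, is less effective.

CD4 states remain hard to separate, with balanced accuracy of around 60% even under ANS. My recommendation is to run ANS on the merged donors and present the labels as approximate.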